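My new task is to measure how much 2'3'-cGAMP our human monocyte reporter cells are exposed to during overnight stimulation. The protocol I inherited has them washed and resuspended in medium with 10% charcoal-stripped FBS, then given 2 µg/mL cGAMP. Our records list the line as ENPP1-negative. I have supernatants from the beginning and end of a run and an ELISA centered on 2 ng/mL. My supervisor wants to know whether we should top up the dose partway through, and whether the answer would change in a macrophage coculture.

The enzyme activity that clears cGAMP from ordinary FBS can be absent from charcoal-stripped FBS. I cannot infer that it is present just because most serum protein survives stripping. Since these reporters contribute no ENPP1, my working prediction is that most of the 2 µg/mL is still there by morning. A top-up would simply raise the dose.

That also settles the ELISA setup. Dividing 2,000 ng/mL by 2 ng/mL gives 1:1,000 for both time points. If I budgeted for only a few percent surviving, I would load the late samples tens of times too strong.

I only know of this being reported for one commercial product, so I will incubate spiked medium without cells for 20 hours alongside the next run. End divided by start gives recovery, and one minus the ratio of culture recovery to cell-free recovery gives the cells' share of the loss. Poor recovery without cells would point to our serum lot.

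Macrophages could change the answer because they can bring their own ENPP1. For cocultures I will include less diluted samples and inhibitor-treated wells before deciding about redosing.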